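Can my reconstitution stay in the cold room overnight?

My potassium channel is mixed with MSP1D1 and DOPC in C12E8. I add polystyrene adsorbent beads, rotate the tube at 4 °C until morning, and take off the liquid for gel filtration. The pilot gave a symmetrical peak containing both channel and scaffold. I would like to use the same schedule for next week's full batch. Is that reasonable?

Yes, keep that schedule. Cold assembly becomes a concern with DOPC when methyl-β-cyclodextrin captures the detergent, apparently faster than chilled lipids can rearrange. That procedure calls for a brief incubation near 30 °C.

You are using beads, which withdraw detergent gradually, so the cyclodextrin finding gives you no reason to warm the channel. DOPC remains fluid at 4 °C, and your pilot looks sound. Keep the same component ratios and the same amount of beads per amount of detergent, rotate overnight, remove the beads, and run the column cold as before.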